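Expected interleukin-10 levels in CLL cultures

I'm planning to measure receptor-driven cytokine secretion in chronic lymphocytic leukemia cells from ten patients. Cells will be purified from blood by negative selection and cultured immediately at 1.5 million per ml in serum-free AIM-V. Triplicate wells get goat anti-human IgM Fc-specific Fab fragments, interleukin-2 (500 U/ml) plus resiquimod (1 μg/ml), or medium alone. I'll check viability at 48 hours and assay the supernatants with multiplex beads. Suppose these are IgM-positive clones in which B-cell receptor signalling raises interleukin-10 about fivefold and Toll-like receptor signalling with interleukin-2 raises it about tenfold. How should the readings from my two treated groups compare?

Let's follow what touches these cells. Negative selection leaves their B-cell receptors unoccupied, and serum-free AIM-V contains no bulk serum IgM to soak up the antibody. Resiquimod enters the cells and reaches endosomal TLR7, while interleukin-2 acts through its own receptor, so we have no reason to doubt that arm.

Now we draw the anti-IgM. Its Fc specificity is fine, because the relevant constant domains of the mu chain are accessible on surface IgM. But a Fab fragment has only one binding site. Anti-IgM stimulates by pulling receptors together, which takes a bivalent or immobilized reagent. Our Fab will coat the receptors without cross-linking them, and being polyclonal doesn't help, since each fragment still holds just one receptor.

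Could something else supply the cross-linking? Some Fab might stick to the plastic, but the albumin in the medium will compete for that surface. Traces of aggregate or residual F(ab')2 might give a small signal, but they would compete with a large excess of monomer. We would need substantial multivalent material to approach a fivefold response, and that is unlikely in a decent preparation.

We should also check whether the antibody stock contains azide, which could depress metabolism and secretion over 48 hours. Removing it would not restore cross-linking, though. The viability check won't expose the main problem either, since unstimulated cells can look perfectly healthy.

So we should expect interleukin-2 plus resiquimod to give about ten times the medium control, while the Fab wells stay near baseline. The treated groups will differ by roughly tenfold instead of the twofold that the biology predicts, falsely suggesting that the B-cell receptor doesn't drive interleukin-10. We should switch to azide-free F(ab')2 anti-IgM at around 10 µg/ml, or bead-bound anti-IgM, and confirm activation by calcium flux or phospho-ERK within minutes. Then we can expect about fivefold versus tenfold.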